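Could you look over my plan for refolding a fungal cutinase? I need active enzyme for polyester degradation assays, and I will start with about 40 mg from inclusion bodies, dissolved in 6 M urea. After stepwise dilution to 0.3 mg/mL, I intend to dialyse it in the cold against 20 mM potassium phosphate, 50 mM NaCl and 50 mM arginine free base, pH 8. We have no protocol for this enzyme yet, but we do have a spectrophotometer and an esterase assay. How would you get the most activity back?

Most people would dissolve everything and bring the bath to pH 8 with acid. That is a bigger intervention than it seems, because arginine free base takes such weak phosphate to about pH 10–10.5. Removing that alkalinity can also remove the protection against aggregation. Whether your cutinase responds this way is unknown, so spend a few milligrams finding out.

Set the phosphate and salt to pH 8.0, then dissolve 8.71 g of arginine per litre, noting the pH before and after. Divide the buffer. Leave one half alone and return the other to pH 8 with HCl.

Dialyse equal aliquots against the two halves in separate beakers. Read their turbidity before spinning them down, then measure esterase activity in the supernatants at a single assay pH, with a blank for each buffer. Multiply activity per millilitre by the volume recovered.

If neither gives useful enzyme, try less concentrated protein or other additives. Otherwise, put the remaining cutinase into untitrated buffer if that returns more total activity, and into pH 8 buffer if it does not.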